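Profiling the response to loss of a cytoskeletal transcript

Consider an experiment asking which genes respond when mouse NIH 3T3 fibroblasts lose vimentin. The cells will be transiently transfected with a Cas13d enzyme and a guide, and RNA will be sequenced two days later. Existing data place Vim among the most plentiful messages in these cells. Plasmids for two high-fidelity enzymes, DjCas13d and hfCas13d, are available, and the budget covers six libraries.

Let the abundance of the target decide the enzyme. For a transcript in the top 5%, such as Vim, choose hfCas13d, and screen further guides if depletion is inadequate. That threshold is a warning level, since no safe cutoff is established.

Cas13d bound to its target also cleaves unrelated RNAs, and plentiful targets activate more of it. Under these conditions DjCas13d can dysregulate hundreds of genes, whereas hfCas13d generally disturbs far fewer at comparable knockdown. Selecting on knockdown and RNA integrity misses the difference, because the rRNA can appear undamaged. Non-targeting controls miss it too, because their enzyme is never activated.

Findings differ between laboratories, so the choice should be tested locally. Co-express an untargeted fluorescent protein and, after 24 to 48 hours, divide its signal under the Vim guide by that under the control guide for each enzyme. Values consistently below one suggest collateral cleavage, although normal values do not establish specificity.

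Then sequence three targeting and three control hfCas13d samples. Look for falling reporter or Cas13d transcripts, and verify important responses without Cas13.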